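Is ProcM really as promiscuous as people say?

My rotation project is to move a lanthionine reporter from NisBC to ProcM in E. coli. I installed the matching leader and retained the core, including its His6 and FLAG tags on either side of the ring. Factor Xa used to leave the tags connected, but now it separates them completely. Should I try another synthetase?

Try another tag first. ProcM accepts diverse natural cores, but your substrate also includes FLAG, whose densely charged sequence can prevent ring formation by ProcM while suiting NisBC. The right leader does not fix that. Build the same reporter with the more neutral HA in place of FLAG, and express both with and without ProcM. Compare 100 × digested / mock-digested signal. If only HA rises above its no-enzyme background, the tag was the obstacle. This rescue has limited evidence behind it, so compare tags directly whenever you switch synthetases.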